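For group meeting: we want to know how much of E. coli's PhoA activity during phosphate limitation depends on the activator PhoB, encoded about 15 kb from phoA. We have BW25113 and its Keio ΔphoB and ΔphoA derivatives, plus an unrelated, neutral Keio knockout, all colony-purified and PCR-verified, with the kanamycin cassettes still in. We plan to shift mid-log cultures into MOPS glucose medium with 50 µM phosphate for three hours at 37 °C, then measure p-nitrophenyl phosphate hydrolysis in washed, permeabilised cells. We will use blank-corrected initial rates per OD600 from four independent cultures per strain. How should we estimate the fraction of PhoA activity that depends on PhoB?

Our assay counts everything that hydrolyses p-nitrophenyl phosphate, so we first need to separate PhoA from the other phosphatases in permeabilised cells. The ΔphoA strain gives us that background under the same starvation. Some of those enzymes could themselves respond to PhoB, but at alkaline assay pH their contribution should be tiny beside induced PhoA, so one background value will serve.

We should also think about the retained cassettes, which can alter transcription of neighbouring genes. The one in phoB is too far away to plausibly affect phoA directly across 15 kb. It could well change expression of phoR, immediately downstream, but PhoR controls phoA through PhoB, which that strain already lacks. Any effect of the phoA cassette on downstream psiF cannot restore a deleted enzyme, and our neutral knockout will show whether simply carrying the marker changes activity.

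Then there is the phosphate, which both represses the regulon and inhibits the enzyme. At 50 µM it supports only a small increase in biomass, so mid-log cells should exhaust it well within three hours. The ΔphoB cells may leave more behind because they cannot induce high-affinity uptake, but washing removes it before the assay, and initial rates avoid inhibition by accumulating product. Those cells may also grow less. Dividing by OD600 handles that, and modest differences in light scattering would barely move a fraction based on such a strongly induced enzyme.

None of this calls for changing the experiment. We will subtract the mean ΔphoA rate from both the ΔphoB and BW25113 means, divide the corrected mutant rate by the corrected parental rate, and take one minus that ratio as the PhoB-dependent fraction. We will report it with a confidence interval propagated from the four cultures per strain, with the neutral knockout shown alongside. We are confident that this answers the question for these conditions, and we expect a value close to one.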